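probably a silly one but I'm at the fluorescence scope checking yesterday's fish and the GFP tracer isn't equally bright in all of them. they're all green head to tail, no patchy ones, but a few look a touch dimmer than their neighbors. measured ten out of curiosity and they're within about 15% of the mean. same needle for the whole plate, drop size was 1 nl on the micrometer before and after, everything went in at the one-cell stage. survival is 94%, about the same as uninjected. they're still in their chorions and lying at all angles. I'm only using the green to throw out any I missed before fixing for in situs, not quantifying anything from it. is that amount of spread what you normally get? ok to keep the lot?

Yes, that's normal, and you can keep the lot. Being within about 15% of the mean is tight for injected embryos. Lying at different angles in their chorions could account for that much on its own, because you're looking through different amounts of tissue and yolk.

The things that matter all look right. Green from head to tail means the injection spread well, the drop size held across the plate, and survival matches your uninjected fish. You're using the tracer to ask whether each embryo was injected, and the dimmer ones pass that test too, so there's no need to measure any more.

For fixing, the usual routine is all you need:

- Stage them by morphology and fix uninjected siblings at the same stage, so the expression patterns are comparable.
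- If they're around 24 hours, dechorionate first so the tails fix straight.
- Fix in 4% PFA overnight at 4°C, then wash, move them into methanol and store at -20°C until you're ready for the in situs.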